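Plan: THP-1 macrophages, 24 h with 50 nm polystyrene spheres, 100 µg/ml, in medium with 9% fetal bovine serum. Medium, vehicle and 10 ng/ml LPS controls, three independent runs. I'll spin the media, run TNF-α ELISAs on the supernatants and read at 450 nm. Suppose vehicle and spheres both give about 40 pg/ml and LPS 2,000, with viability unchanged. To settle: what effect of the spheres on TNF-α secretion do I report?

Spheres of 50 nm won't pellet in an ordinary spin, so they will reach the ELISA. Could they bind TNF-α and hide a response? They offer roughly 100 cm² of surface per ml, enough for tens of micrograms of protein, while the serum supplies about 3 mg/ml and coats them before much cytokine appears. Hiding a substantial response would require those coated spheres to remove nearly all the extra TNF-α yet leave readings matching vehicle, which is unlikely. Plate washes remove free spheres before the 450 nm reading. I'll report no detectable effect on TNF-α secretion at 100 µg/ml over 24 h, with viability unchanged and a 50-fold response to LPS.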